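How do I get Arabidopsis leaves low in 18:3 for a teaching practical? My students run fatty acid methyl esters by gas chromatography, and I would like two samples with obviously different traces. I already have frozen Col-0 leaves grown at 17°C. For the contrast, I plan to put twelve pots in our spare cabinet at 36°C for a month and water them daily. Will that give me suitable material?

It should, provided you also hold the cabinet at 80% relative humidity or more. Above about 32°C, weeks in ordinary cabinet air can stall or kill Arabidopsis, leaving your class little to extract. At 60% humidity, air at 36°C has about twice the drying power of air at 22°C. Young roots probably cannot keep up, even with daily watering.

Start the seedlings for a week at 17°C. Meanwhile, heat the cabinet and put a humidity logger where the rosettes will sit. If it reads below 80%, add a humidifier or vented covers, then check the temperature again. Keep the air humid for the whole exposure, and collect expanded leaves after 25–30 days from plants that are still growing.

Expect 18:3 to make up roughly a fifth of the fatty acids, against about half in your cool sample. The hot plants will be sterile, so raise next year's seed elsewhere.

The 80% figure rests on limited experience with potted Arabidopsis, so try a few pots before term begins.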